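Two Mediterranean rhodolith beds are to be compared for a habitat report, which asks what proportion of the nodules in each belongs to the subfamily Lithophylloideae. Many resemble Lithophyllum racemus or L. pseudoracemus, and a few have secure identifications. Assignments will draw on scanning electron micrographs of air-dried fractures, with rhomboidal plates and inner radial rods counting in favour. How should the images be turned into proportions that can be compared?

Score the same tissue in both beds. The reason follows from how each observation arises.

A fracture exposes certain tissues, and an image samples one. In these two species, one nodule yields regular rhomboids from its hypothallus, irregular shapes from its perithallus, and often irregular shapes from its epithallus. Assuming no false positives, it follows that:

Fraction scored positive = fraction with plates × chance of recognising them in the tissue imaged.

Identical beds can thus appear different if different tissues are sampled. Use the standard epithallial and meristem walls throughout, accepting clear, face-on outer rhomboids.

The tissue effect differs between labs, so check it locally. In your identified nodules, photograph walls between filaments in all three tissues at one magnification on one fracture, score with labels masked, and compare recognition rates.

Because recognition can fail, unclear does not imply absent. Try the hypothallus over old conceptacles for unclear nodules, though a gain in classification accuracy isn't established. Report each bed's standard-wall proportion, with hypothallial positives and unresolved nodules listed separately.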